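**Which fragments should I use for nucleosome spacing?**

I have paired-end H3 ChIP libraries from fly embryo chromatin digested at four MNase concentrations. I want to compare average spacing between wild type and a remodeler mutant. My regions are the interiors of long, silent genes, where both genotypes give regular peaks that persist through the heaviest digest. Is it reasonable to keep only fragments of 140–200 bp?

**Best answer:** Yes. That window misleads when you are looking for fragile nucleosomes, typically at promoters, because even the mildest digest cuts them below 140 bp. Finding those requires that digest's short fragments, normalized to their own total, and evidence that they fade with more enzyme.

Your arrays survive the heaviest digest, so they consist of stable particles that your window captures. Take the midpoints of the 140–200 bp fragments, histogram the distances between them, and regress successive peak distances on peak number. The slope is the repeat length. Compare genotypes at matched digestion.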